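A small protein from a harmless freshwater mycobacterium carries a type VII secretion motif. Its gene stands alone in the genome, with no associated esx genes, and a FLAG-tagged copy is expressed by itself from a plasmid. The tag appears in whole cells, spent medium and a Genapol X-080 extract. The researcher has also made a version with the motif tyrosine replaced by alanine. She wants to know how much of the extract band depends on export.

Begin with the sources of the band. Detergent can collect exported protein from the envelope, but it can also collect protein through lysis or nonspecific extraction. For equal cell amounts within the blot's linear range, write E = S + B, where E is the extract signal, S is its export-dependent part and B is background.

A control gives E' = S' + B'. The difference E − E' therefore estimates S when S' is near zero and B' is close to B. The second condition calls for comparable cellular substrate levels, lysis and extraction.

The supernatant appears in neither equation, so an empty supernatant cannot prove that S' is zero. Indeed, a motif mutant of a substrate encoded with its own upstream esx pair can lose release yet stay fully extractable. Subtraction then cancels the real signal. The mechanism is unresolved and the evidence is slim, but for that arrangement, deleting the pair is the better first control.

This gene has no associated pair, in the genome or on the plasmid. There is nothing of that kind to delete, and motif mutations do block surface localization of some substrates. The ordinary motif control is the reasonable choice, and the steps follow from the equations.

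1. Grow both strains together under the same conditions in separate flasks, and harvest equal cell amounts.
2. Blot whole cells, medium, extract and extracted pellet.
3. Check that the mutant makes ample protein. It need not accumulate extra, but much lower levels would make subtraction unreliable.
4. Check that a lysis marker stays out of the extracts and a native surface protein is recovered equally.
5. Confirm that the mutant's extract and medium are essentially blank, then take E − E' as a rough estimate of S.
6. Immunostain intact bacteria before describing that protein as exposed.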